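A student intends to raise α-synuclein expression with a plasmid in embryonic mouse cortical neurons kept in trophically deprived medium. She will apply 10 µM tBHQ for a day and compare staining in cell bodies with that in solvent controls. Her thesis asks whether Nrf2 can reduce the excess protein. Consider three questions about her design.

Give trichostatin A (TSA), then 250 nM CDDO-TFEA.

1. Why does she need both? TSA relieves the neurons' repression of Nrf2, allowing CDDO-TFEA to lower α-synuclein. Neither suffices alone.

2. Could she keep tBHQ and just add TSA? No, her dose still produces no detectable lowering. It stresses neurons, but whether stress or weak activation explains the failure is unknown.

3. What should decide her conclusion? She should confirm increased Nrf2 mRNA, then measure α-synuclein, Nrf2 targets, the stress gene Jun and survival without astrocytes, keeping CDDO-TFEA if it lowers the protein harmlessly.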